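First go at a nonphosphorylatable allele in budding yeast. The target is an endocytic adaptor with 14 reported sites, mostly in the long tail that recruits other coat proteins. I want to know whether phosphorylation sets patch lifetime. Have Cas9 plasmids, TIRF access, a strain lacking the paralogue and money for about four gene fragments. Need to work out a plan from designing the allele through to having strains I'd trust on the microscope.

I'd make a scarless alanine allele at the native locus, checking that 14 substitutions haven't simply broken the tail.

- Map the sites against conservation and each binding motif's whole footprint, using structures where available and counting borderline sites as inside. Alanines flanking a core motif can weaken binding, and small losses can add up across motifs. Note neighbouring serines and threonines that could take over.
- Order four fragments: wild type, alanines outside the footprints only (your main allele), inside only, and all 14. Use identical silent guide-blocking changes and roughly 100 to 200 bp homology arms. Subsets usually tell you more than an aspartate version.
- Replace the region with a marker, then cut that with Cas9 and repair with 0.5 to 1 µg of fragment. This prevents partial incorporation. Edit with the paralogue present, then cross to your deletion, as the double mutant may be sick.
- Sequence the whole gene, lose the Cas9 plasmid and keep three independent clones.
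- Check abundance by blot and phosphorylation by Phos-tag, with a phosphatase control.

Use tagged Sla1 or another coat marker with Abp1 in a second colour, leaving the adaptor's tail untagged. Image log-phase cells on concanavalin A at 25°C, at one frame per second for three minutes. Score about 100 patches per clone over three days, blind, alongside wild type and the tail deletion. Compare them without the paralogue, which could mask defects.

If a mutant changes lifetime, test partner binding using unphosphorylated recombinant tails, looking for even partial losses. Normal binding, plus a matching phenotype on kinase inhibition, would support phosphorylation as the cause. If the inside sites matter, follow up with single substitutions.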